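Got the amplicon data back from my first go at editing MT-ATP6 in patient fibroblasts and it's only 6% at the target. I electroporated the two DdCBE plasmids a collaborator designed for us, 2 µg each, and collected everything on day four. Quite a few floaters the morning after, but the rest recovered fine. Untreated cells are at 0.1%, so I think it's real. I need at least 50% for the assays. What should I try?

Your 6% is real, and probably diluted by cells that missed one or both plasmids. Sort double positives at 48 hours, adding fluorescent markers if needed, then genotype at days 7 and 14. Some floaters are normal.

A GFP control will check delivery. If under about 30% glow, optimise the pulse or switch to capped, modified mRNA, starting at 1 µg per half, which fibroblasts usually tolerate better. If sorted cells still edit poorly, ask your collaborator for the other split orientation, shifted TALEs, or DddA6 (DddA11 for non-TC targets). With a G1333 split, a central C usually edits better when the C-terminal half is on the TALE recognising the opposite strand, though test both ways in human cells.

Two or three rounds may be needed for 50%. Use early passages, with 1 mM pyruvate and 50 µg/mL uridine to protect any cells with impaired respiration. If editing plateaus, screen clones, immortalising with hTERT first if your assays allow.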